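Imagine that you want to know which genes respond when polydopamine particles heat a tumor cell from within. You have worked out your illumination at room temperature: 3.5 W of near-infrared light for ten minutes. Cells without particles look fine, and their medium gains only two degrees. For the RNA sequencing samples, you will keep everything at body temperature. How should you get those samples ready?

First find your power again, or you may be sequencing laser injury. Thirty-nine degrees sounds safe, but bulk temperature can mislead. Starting warm can cut tolerance three- to fivefold, so expect 3.5 W to do harm. Evidence for that factor is limited, so test particle-free cells in your final warm setup, from 0.35 W upward in 0.35 W steps. A day later, compare metabolism, cell numbers and death staining with equally warmed, unlit controls. Collect your RNA samples at a power below the first decline, where three repeats retain 90% viability.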